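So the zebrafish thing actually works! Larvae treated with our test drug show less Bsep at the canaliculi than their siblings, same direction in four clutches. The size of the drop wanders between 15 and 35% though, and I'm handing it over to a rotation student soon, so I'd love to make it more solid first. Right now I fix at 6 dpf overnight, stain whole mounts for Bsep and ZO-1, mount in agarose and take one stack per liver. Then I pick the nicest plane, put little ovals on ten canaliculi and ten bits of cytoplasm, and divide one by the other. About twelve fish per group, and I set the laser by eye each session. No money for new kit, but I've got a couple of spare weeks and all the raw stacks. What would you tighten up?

I'd tighten the plane and oval selection first, since choosing by eye adds both scatter and bias. Four clutches agreeing is encouraging, and 15 to 35% is a believable spread with twelve fish per group.

Spend the first week reanalyzing your stacks with a Fiji macro and coded filenames. Take a fixed depth range, say 10 to 30 µm below the liver surface, and work plane by plane. Build the canalicular mask from ZO-1, expanded enough to cover the Bsep in controls, so canaliculi that have lost Bsep still count. Exclude ducts, which also carry ZO-1. For cytoplasm, use a band about 1 to 2 µm outside the mask, avoiding nuclei and vessels. Subtract background, reject saturated stacks, and save both intensities as well as their ratio. If segmentation is unreliable, keep the ovals but place them blind on ZO-1 in five evenly spaced planes.

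If readings stay noisy and lines across your canaliculi resolve two equally bright ZO-1 peaks, try dividing Bsep in 0.5 µm windows on those peaks by the next 0.5 µm outward. This skips the center, where a thin plane may catch either lumen or microvilli. It's a rat liver method that may not suit larvae, so check that it improves agreement among controls before adopting it.

Next, stop setting the laser by eye. A ratio cancels much of a power change, but clipping and a denominator near background still distort it. Save one configuration with bright control canaliculi at about 70% of the detector range, a pinhole of 1 Airy unit, and fixed gain, zoom and z step. Mount larvae left side toward the objective and alternate groups while imaging.

At the bench, turn overnight into a set time, such as 16 hours at 4 °C, and standardize larval density, feeding and dosing. Stain both groups from one antibody mix. Record body length and liver size too, because developmental delay could mimic your effect.

Calculate one value per fish and report the treated versus sibling difference for each clutch, with clutch as the replicate. In week two, run a fresh clutch from the written protocol, setting up the cross now so it's ready. Keep a few old stacks with their expected results for the student to reproduce before starting.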